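"Not enriched, so not a droplet protein" is an easy misreading of a survey of algal oil droplets. In a crude preparation, a real coat protein may be no more prominent than in the rest of the cell extract, perhaps because debris dilutes it and some rubs off into other fractions.

Neuroscientists risk a similar mistake when they count inhibitory synapses only where the protein gephyrin shows up. Real connections without detectable gephyrin go unrecorded, especially on cell bodies. Both checklists describe the familiar specimen well and fail its less familiar relatives.

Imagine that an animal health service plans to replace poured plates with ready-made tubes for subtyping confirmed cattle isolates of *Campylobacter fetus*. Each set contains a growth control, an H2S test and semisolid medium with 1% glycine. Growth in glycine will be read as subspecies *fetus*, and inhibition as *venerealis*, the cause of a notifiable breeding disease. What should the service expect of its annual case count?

Once more, a single box must be ticked, and real cases that cannot tick it disappear. Inhibition serves as the credential here, as enrichment and gephyrin did above. Hardier *venerealis* strains would lack it, so the count may well run low, although the tubes' behaviour needs testing.

On plates, *venerealis*, including its intermedius variety, can tolerate 1.1% glycine. Growth at 1% is therefore insufficient to name *fetus*, which requires growth above 1.1%. Before switching, the service should compare tubes and plates across several concentrations, say 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, using genetically typed strains of all three kinds. Only *fetus* should grow beyond 1.1%. Meanwhile, an isolate known only to grow at 1% should be tested further and reported as "subspecies undetermined; *venerealis* not excluded".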